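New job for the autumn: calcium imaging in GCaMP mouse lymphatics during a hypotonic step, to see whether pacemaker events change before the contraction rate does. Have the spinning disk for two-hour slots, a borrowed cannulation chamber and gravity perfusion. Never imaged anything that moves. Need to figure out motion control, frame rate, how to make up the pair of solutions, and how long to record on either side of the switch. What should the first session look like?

I'll use the first session to get one stable, focused recording through a sham switch, and only try hypotonic if that works. I'll cannulate beforehand and allow 30 minutes in ordinary Krebs at 37 °C and about 3 cmH2O, using popliteal or inguinal-axillary vessels, since mouse mesenterics barely contract.

For motion, I'll clean off the fat, take up the axial slack and image the wall nearest the coverslip at 20x. Contraction rate is half the question, so the first vessels stay beating, with registration afterwards. If they jump out of focus, I can drop to 10x, or use a few micromolar wortmannin to suppress movement while sparing the calcium flashes. Nifedipine blocks the flashes too, so it suits a separate run on the underlying local events.

I'll start at 20 to 30 frames per second with 2 by 2 binning and the lowest usable 488 power. That should do for event timing, but following propagation would need a cropped field and 100 or more.

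Both solutions come from one batch of Krebs with NaCl reduced by 15 mM and glucose near 5 mM, since high glucose slows popliteal vessels. Half gets about 30 mM mannitol (sorbitol can itself slow lymphatics) to restore normal osmolarity and the other half is the hypotonic step, so the ions stay identical. I'll check both on the osmometer and match reservoir temperature, gassing and height, running 2 to 3 mL per minute with a fixed outflow level.

The mannitol version goes on just before baseline, because rates can become unreliable after about 20 minutes in it. That limit is for rat diaphragm and mouse may differ, so I'll compare a full-length mannitol sham with ordinary Krebs, which also checks the lower NaCl.

Each run will be 5 minutes of baseline, 10 of test and 10 to 15 of washout. I'll record continuously from baseline through the first 5 minutes of the step, then in 30 second bursts, shortening things if the sham shows bleaching or rate drift. Calcium and diameter can come from the same movie, which puts them on one clock.

Before leaving, I'll run dye through to time its arrival and mixing, because a slow exchange could smear out the very lead I'm looking for.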